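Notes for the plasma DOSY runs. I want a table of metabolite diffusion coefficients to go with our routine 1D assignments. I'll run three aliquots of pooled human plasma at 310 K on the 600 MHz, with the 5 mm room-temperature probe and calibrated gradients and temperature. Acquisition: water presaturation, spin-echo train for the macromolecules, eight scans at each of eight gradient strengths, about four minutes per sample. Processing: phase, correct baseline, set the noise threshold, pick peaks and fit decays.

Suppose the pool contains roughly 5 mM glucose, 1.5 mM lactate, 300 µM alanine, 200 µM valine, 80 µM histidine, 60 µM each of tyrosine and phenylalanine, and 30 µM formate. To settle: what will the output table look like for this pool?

Eight scans give about a third of the signal-to-noise of a 64-scan 1D, and peaks must remain measurable after roughly tenfold gradient attenuation. On this probe, with echo losses, signals at 30-80 µM will start at a signal-to-noise of very roughly 3-10 and drop below threshold within a few steps.

The table will therefore be incomplete. Glucose and lactate should fit well, and the alanine and valine methyls less precisely. Histidine, tyrosine, phenylalanine and formate will be missing or unreliable, even where the routine 1D shows them. To include them, use about 128 scans (roughly an hour per aliquot, for fourfold better signal-to-noise). Formate may still be marginal.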